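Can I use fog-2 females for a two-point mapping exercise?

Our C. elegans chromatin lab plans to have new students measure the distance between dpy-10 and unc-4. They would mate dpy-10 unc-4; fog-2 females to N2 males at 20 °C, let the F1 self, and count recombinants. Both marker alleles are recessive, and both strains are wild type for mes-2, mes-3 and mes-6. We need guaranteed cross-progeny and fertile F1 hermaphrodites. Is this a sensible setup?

Yes, fog-2 is a standard choice for this. The way you feminize the mother becomes a concern when you are testing whether fathers lacking MES-3 sire sterile offspring. That effect is established with mes-3/+; fem-2(ts) mothers, and fog-2 hasn't been validated as a stand-in. Both of your parents have normal PRC2, so there is no paternal H3K27me3 defect to reveal. You only need to stop selfing.

Have the students proceed as follows.

1. Pick marked females as L4 larvae, so that they have not already mated with males from their own stock.

2. Put about five females with ten young N2 males on a small spot of bacteria at 20 °C. The females make no sperm, so every offspring comes from the cross.

3. Move several F1 L4 hermaphrodites to individual plates. They should look normal, and they will be self-fertile because fog-2 is recessive. Picking them young keeps their brothers from mating with them.

4. Transfer each F1 to a fresh plate daily until laying ends, which keeps the generations separate and the plates fed.

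5. Score whole F2 broods as wild type, Dpy Unc, Dpy only or Unc only. Wait for slow-growing animals so that the marked classes aren't undercounted.

6. Add the Dpy-only and Unc-only counts and divide by the total to get R. With both markers entering on the same chromosome, the recombination frequency is p = 1 − √(1 − 2R). For a short interval like this, 100p gives the distance in map units.

About a quarter of the XX F2 animals will be fog-2 homozygotes and therefore female. Count them with the rest, since fog-2 is on chromosome V and assorts independently of your markers on chromosome II. Use the strains you have and run the exercise as planned.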